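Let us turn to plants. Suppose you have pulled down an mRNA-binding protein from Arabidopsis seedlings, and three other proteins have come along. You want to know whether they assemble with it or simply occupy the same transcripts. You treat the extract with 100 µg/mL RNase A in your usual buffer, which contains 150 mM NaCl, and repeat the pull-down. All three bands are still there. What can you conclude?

You cannot conclude much yet, because you do not know that the enzyme reached the RNA. Some messenger ribonucleoprotein particles withstand even that dose, apparently because they are tightly packed. Salt can make their RNA accessible, so it must be present while the enzyme works.

Set up two tubes each at 150, 450 and 600 mM NaCl. Give one of each pair 100 µg/mL RNase A and the other buffer. Incubate, precipitate and wash them alike. Then divide the partner-to-bait ratio in each digested sample by that in its undigested twin.

Look at the highest salt where the twin still holds the partner. If your quotient was near one at 150 mM and has dropped here, you have uncovered a protected RNA bridge. If it stays near one, a protein-mediated link is likely, though it need not be direct. And if salt alone removes the partner? That tells you nothing about RNA, so try a concentration in between.

The evidence for this shielding is narrow, and we cannot assume seedlings show it. Your six tubes are how you check.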